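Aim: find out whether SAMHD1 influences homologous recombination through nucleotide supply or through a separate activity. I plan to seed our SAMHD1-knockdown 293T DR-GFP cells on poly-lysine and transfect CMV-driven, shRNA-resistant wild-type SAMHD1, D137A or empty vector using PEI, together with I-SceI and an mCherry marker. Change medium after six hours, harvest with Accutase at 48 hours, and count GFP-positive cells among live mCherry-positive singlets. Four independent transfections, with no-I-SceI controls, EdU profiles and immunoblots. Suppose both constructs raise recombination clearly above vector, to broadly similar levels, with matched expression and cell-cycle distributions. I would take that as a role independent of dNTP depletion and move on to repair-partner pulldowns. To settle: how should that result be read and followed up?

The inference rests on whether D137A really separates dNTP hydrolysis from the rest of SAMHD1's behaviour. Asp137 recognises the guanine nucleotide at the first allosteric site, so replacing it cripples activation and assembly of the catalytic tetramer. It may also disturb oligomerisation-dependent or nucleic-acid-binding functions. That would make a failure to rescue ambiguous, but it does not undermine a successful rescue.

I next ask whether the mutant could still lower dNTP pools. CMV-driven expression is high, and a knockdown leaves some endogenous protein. Both facts matter because D137A damages activation while leaving the catalytic site intact. Ligand binding and assembly depend on concentration, so abundant protein, plentiful cellular GTP or leftover wild-type subunits might restore some hydrolysis. None of these routes is established, and evidence on the mutant's activity in cells is mixed, so it needs checking in your line.

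Would partial activity be enough to mislead you? If recombination plateaus once pools fall modestly, a weak hydrolase and wild type would rescue alike. Matched blots, EdU profiles and no-I-SceI controls would all look fine, since none measures nucleotides. Pulldowns could also find partners under either mechanism.

I would read the result as showing that both constructs promote recombination, with the mechanism still open. Before the pulldowns, repeat with the catalytic-site mutant D207N at matched expression, and measure dNTPs in mCherry-positive cells from every group at 48 hours. A mutant that rescues while its pools stay at vector levels would support a separate activity. If rescue occurs only where pools fall, nucleotide supply remains a live explanation.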